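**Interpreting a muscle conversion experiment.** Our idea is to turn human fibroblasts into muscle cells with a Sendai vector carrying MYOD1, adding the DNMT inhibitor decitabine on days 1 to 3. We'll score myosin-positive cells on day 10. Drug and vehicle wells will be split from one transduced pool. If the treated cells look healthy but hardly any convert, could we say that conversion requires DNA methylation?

**Best answer:** Unequal transduction would be the standard objection, and splitting one pool disposes of it.

Equal delivery at the start doesn't guarantee equal supply afterwards, though. Where a gene is maintained by a self-copying RNA, any treatment that triggers innate immunity may deplete it, and so appear to block whatever that gene does.

Here the gene is MYOD1, and DNMT inhibitors can induce interferon response genes in some cells. The G9a/DNMT1 inhibitor CM272 induces them in fibroblasts, which is probably why it can abolish Sendai iPSC formation despite improving lentiviral and episomal yields. Whether decitabine does likewise in your system is only a suspicion. If it does, you would credit methylation with a role in conversion when you had simply lost MYOD1.

So you couldn't say that yet. Assay OAS1, MX1 and MX2 after decitabine. If they rise, allow for complete failure and run only about three wells per arm, tracking vector RNA and viability over the first week. A drop in vector RNA in healthy treated cells would point to antiviral restriction. Rather than adding wells, test the drug with inducible lentiviral MYOD1, checking that expression matches between arms, and keep it out of any Sendai cultures that you need for muscle cells.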